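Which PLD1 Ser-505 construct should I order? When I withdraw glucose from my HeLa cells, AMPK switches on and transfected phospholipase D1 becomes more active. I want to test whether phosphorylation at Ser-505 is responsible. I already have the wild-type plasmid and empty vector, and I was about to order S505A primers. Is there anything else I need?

Order primers for S505Q too, and expect that to be your main mutant. Alanine at this position reportedly wipes out basal lipase activity. An enzyme that cannot work will stay flat after glucose withdrawal whether or not your hypothesis is right. Glutamine is larger than serine, but it is polar, uncharged and non-phosphorylatable, and here it leaves resting activity intact.

The alanine claim has little published support and its cause is unknown, so check both in your cells. Do the same at any new site, since alanine is often fine and side-chain resemblance won't tell you when.

In normal glucose, with expression matched, calculate (mutant − vector)/(wild type − vector). The subtraction stops the cells' own PLD from making a dead construct look alive. If that background dominates, knock it down and use resistant plasmids. Keep the mutant that scores about one within replicate error.

Only then withdraw glucose, and show raw activities beside fold changes. You have support for the mechanism if the mutant starts normally but fails to rise, while AMPK still activates and the phosphorylation signal falls.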